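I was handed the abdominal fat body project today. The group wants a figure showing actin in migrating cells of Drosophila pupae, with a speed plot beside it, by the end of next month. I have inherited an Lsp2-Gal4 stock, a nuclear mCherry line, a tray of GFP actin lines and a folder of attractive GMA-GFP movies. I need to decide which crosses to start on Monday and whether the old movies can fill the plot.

I should use LifeAct-GFP and collect fresh movies. With this driver it leaves fat body speed without significant change, which I cannot say of Utrophin-GFP or GMA-GFP. Utrophin would at least warn me with bundles and an overly stable mesh. GMA shifts speed without those signs, so the folder's good looks and our habit of using that stock prove nothing.

I still need a number for my own insertion, since expression level could matter. Monday's crosses will give mCherry nuclei with and without LifeAct. I'll film about 20 pupae each by widefield, for three hours from roughly 16 hours after puparium formation. With 90-second frames, abdominal cells should move at a little over 2 µm/min.

I'll track projected nuclei, fix bad links and keep tracks of at least 90 minutes. Path length over duration gives speed, averaged per pupa. My bias is LifeAct over control, minus one, with its confidence interval calculated across pupae.

That must be small, and my confocal movies, taken every 30 seconds for 20 minutes, must show rear-peaking waves and a mobile, partial meshwork.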